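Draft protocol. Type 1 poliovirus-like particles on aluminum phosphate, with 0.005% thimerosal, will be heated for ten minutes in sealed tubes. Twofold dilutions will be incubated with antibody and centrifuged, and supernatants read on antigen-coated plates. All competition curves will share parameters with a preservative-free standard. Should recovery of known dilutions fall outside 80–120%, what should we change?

Comments. Evaporation during heating is a natural concern, but the tubes are sealed. More important, each sample dose includes an additive that the calibrator lacks, and additives can inhibit the reaction downstream. Nanopore library preparation offers a precedent: more DNA extract reportedly performs worse, possibly because its buffer contains azide.

Here thimerosal rides along in the supernatant. Lost color is interpreted as extra antigen, so the vaccine could seem more potent than it is. This preservative can both lower the upper plateau and change the slope, probably by affecting coating antigen or antibody. Replace the shared standard from the outset.

1. Keep an unheated 4 °C reference of the identical formulation, including 0.005% thimerosal.
2. Dilute and assay it beside the heated samples.
3. Fit its four-parameter curve, and fix those plateaus and that slope for this formulation only.
4. Recheck recovery of known dilutions against it.
5. Calculate percent remaining as 100 × reference EC50/sample EC50, using each curve's midpoint concentration.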